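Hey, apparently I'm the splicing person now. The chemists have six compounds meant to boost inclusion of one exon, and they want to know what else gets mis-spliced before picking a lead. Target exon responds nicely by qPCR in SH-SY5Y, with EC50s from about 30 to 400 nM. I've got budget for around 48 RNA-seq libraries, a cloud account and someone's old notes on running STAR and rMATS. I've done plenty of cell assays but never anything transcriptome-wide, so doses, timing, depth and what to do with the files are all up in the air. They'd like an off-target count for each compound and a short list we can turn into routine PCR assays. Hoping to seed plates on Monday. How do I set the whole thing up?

Compare compounds at matched on-target effect, so potency doesn't distort selectivity.

1. Run each at its EC90 and ten times that, if nontoxic, in three independent replicates. Twelve matched DMSO controls make 48.
2. Treat for 24 hours (six better isolates direct effects). Confirm the response by qPCR before submitting RNA with RIN above 8.
3. Order stranded poly(A) libraries, paired-end 150 bp, with 60 million pairs each.
4. Run two-pass STAR, then rMATS against DMSO with --novelSS, since these compounds often induce unannotated exons.
5. Count events with FDR below 0.05, inclusion changes above 10 percentage points and at least 20 junction reads per sample. DMSO versus DMSO estimates background. Annotated isoforms your cells don't express can inflate rMATS counts, even at tiny P values, so flag events unless every junction of both forms has reads, pooling treated and DMSO samples.
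6. Run DESeq2 too, because nonsense-mediated decay can hide mis-splicing as reduced expression.
7. Choose about ten unflagged, dose-dependent events, inspect them in IGV and validate with flanking RT-PCR.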